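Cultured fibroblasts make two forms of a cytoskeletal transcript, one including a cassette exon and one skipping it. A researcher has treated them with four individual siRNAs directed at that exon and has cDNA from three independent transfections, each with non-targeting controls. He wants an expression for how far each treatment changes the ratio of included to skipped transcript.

These data arise from two responses. The siRNA cuts its target, scaling the baseline amount A by T. The unmatched form often responds too, scaling its baseline B by S. Depending on the siRNA, S can lie reproducibly above or below 1, usually nearer to 1 than T does. The ratio becomes AT/(BS), so dividing by the original A/B gives a shift of T/S. Using T alone understates the skew when the skipped form rises and overstates it when it falls. Therefore, measure both factors as 2^(−ΔΔCt) for every siRNA in each transfection.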